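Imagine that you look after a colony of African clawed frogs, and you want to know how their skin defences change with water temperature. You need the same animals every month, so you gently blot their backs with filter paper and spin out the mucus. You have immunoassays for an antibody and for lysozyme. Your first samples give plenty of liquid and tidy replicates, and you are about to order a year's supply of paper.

Before you order, ask what stays in the paper. Absorbents can be selective. In salmon mucus, wipes tend to spare IgM and lose complement C5, while gauze does the opposite. That evidence is limited, and it cannot tell you what to buy for frogs.

You might say that every frog gets the same paper. True, but if it keeps half your lysozyme, every value is halved, and your weakest samples may vanish. Your replicates will still agree beautifully.

So collect some mucus without an absorbent, and divide each sample into equal portions. Put them into centrifugal filters holding comparable amounts of paper, gauze or wipe, and give one portion an empty filter. Spin them alike and assay both proteins, with matched portions on one plate. Read the concentrations from your curves, divide each by its empty-filter partner, and multiply by one hundred. That is your percentage recovery.

For each protein, choose a material that scores high in both weak and strong samples, and check that it is gentle on skin. If you end up with two materials, use separate pieces and separate tubes.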